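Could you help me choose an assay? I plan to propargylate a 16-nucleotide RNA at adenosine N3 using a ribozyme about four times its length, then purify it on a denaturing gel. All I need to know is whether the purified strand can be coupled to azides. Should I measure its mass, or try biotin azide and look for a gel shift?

Ribozyme carryover is the usual worry, but strands so different in length separate easily.

More interesting is that a sensitive adduct gets processed before testing, which can produce a different molecule. Restoring metals to the enzyme SOD1, for instance, can oxidize its cysteines while its activity looks normal. Your RNA will change too, from +38 Da crude to +28 Da purified, probably through deformylation of a ring-opened +56 form. That matters to anyone assigning masses or seeking the nucleoside at 260 nm.

But you are asking only about coupling, and the converted product keeps a reactive alkyne, so the change cannot alter your answer. Take the gel shift, which tests coupling directly. Purify as planned, run an ordinary copper-catalysed click, and load it beside unclicked RNA.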